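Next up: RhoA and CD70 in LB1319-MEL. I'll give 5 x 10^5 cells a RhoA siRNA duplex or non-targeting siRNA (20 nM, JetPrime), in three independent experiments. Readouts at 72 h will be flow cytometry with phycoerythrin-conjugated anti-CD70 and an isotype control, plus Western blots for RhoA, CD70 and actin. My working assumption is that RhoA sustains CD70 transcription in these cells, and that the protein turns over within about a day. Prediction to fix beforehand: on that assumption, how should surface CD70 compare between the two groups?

The prediction depends on three steps fitting within 72 h: RhoA must be depleted, CD70 transcription must fall, and existing CD70 must leave the surface. An effective siRNA usually reduces its target message within a day, with RhoA protein falling substantially over roughly 24 to 48 h. That leaves another day or two for CD70 to decline. With turnover of about a day, this is enough for a clear reduction, although some protein will remain. Timing would hide the effect only if RhoA depletion were delayed until nearly the end of the experiment or CD70 were much more stable than assumed.

Incomplete knockdown or compensation could reduce the size of the response. Untransfected cells will retain CD70, and RhoB often rises when RhoA is depleted. However, erasing the difference would require poor delivery or almost complete functional substitution. The RhoA blot checks the former, and nothing given suggests the latter, which would run against the working assumption.

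A single duplex could also alter CD70 through an off-target effect, which non-targeting siRNA does not control for. At 20 nM this is possible, but there is no particular reason to expect an opposing effect large enough to cancel the predicted one. A second duplex or a rescue would matter when attributing an observed decrease to RhoA.

The prediction to fix is that surface CD70 will be lower with RhoA siRNA than with non-targeting siRNA at 72 h. This should appear as reduced median phycoerythrin fluorescence relative to the isotype background, probably as a partial shift, and the percentage of positive cells may change little if starting expression is high. The blots should show lower RhoA and lower total CD70 relative to actin.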